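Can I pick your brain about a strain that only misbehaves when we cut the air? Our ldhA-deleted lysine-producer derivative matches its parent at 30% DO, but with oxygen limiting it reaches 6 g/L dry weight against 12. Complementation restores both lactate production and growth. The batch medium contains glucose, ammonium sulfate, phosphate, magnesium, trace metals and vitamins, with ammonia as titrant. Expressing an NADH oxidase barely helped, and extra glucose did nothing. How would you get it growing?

Assuming this is C. glutamicum, I would first add 5 g/L filter-sterilised urea alongside the ammonium sulfate. Your medium has none, and it can bring an oxygen-limited ldhA mutant's growth close to the parent's. Have acid ready for an early pH rise.

The mechanism is uncertain. Ammonia dosing follows acid production, so a strain making no lactate receives less nitrogen, which would also fit your complementation. Urea also releases CO2, which may help reoxidise NADH through succinate, so try it even if ammonium looks sufficient. The NADH oxidase result doesn't exclude a redox limit, because that enzyme needs the very oxygen you are withholding.

If urea falls short, try bicarbonate. Without lactate, the main fermentative outlet is succinate, which requires carboxylation, and your medium supplies no carbonate while sparging strips CO2. Add 50 mM sodium bicarbonate as limitation begins, or blend about 5% CO2 into the gas at unchanged oxygen supply. Expect faster sugar use, but possibly only partial recovery of growth, with some carbon lost from lysine.

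Next try 20 to 30 mM potassium nitrate, which supports respiration and ATP production when oxygen is scarce. The organism reduces it only as far as nitrite, which becomes inhibitory, so follow that with test strips and dose in small portions. Also try 2 to 5 g/L yeast extract, which spares the cells some costly biosynthesis.

Run mutant and parent with and without urea in replicate, then the other additions as needed, at identical stirring, gas flow, volume and pH. Measure glucose, lysine, succinate, acetate, pyruvate, alanine, residual ammonium and ammonia delivered as well as dry weight. Rescue by ammonium matching the urea's nitrogen indicates a nitrogen shortage, more succinate and growth with bicarbonate indicates a CO2 shortage, rescue by nitrate suggests a missing electron sink, and rescue by yeast extract alone points to a biosynthetic bottleneck. Combine whichever help.

If none does enough, the most dependable route is to grow at 30% DO to the biomass you need and then reduce the air gradually, feeding glucose slowly enough to avoid overflow. Where growth under limitation is essential, restore weak ldhA expression and accept some lactate, or evolve the strain by serial transfer at low oxygen, rechecking lysine production as you go. Judge each option on lysine yield too, since making it needs plenty of NADPH and usually suffers at low oxygen. Before giving up on the mutant, check its product per biomass, as a poor grower may be the better producer once its growth is restored.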